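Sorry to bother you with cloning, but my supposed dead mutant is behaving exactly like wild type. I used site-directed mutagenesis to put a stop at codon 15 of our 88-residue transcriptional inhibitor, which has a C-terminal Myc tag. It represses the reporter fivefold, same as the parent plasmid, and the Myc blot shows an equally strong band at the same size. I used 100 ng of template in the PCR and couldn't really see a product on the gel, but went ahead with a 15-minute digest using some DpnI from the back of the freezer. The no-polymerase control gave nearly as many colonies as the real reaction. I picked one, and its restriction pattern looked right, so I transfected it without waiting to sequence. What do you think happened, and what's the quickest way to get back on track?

You almost certainly picked the parent plasmid. The no-polymerase colonies show that template survived the DpnI digest, and the PCR probably yielded little or nothing. A real stop at codon 15 should remove the full-size Myc band, since reinitiation would give a smaller product and readthrough a much weaker one.

Send that clone for sequencing today, and repeat the mutagenesis meanwhile:

1. Use 1 to 10 ng of template from a dam-positive strain such as DH5α, since DpnI needs methylated DNA.
2. Run about 25 cycles with a high-fidelity polymerase and back-to-back primers, trying an annealing gradient until you see a full-length band. Fully overlapping primers often give little visible product.
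3. Digest with fresh DpnI, 10 to 20 units for 1 to 2 hours at 37 °C. Phosphorylate and ligate the product if you used back-to-back primers.
4. Transform alongside the no-polymerase control, and look for at least tenfold more colonies from the real reaction.
5. Sequence three or four clones before transfecting, ideally across the whole plasmid. A restriction pattern cannot distinguish mutant from parent unless the mutation changes a site.

I wouldn't screen more colonies from the old plate. If the PCR still fails, order the mutant ORF as a synthetic fragment, which is cheap at this size. In the unlikely event that your original clone does carry the stop, check the transfected prep for a mix-up or parent contamination.

Should a verified mutant lose the Myc band but still repress, compare it with a stop at codon 2, since the first 14 residues might be active and the blot cannot see them.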